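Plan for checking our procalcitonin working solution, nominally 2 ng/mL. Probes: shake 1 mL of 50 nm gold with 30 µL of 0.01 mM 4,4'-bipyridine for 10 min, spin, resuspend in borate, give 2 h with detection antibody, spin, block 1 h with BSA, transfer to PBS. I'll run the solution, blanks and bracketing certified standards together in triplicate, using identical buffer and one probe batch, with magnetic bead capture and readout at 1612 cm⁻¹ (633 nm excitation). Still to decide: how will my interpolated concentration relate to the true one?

The labelling step supplies about 0.3 nmol of bipyridine. For a typical 50 nm colloid, that is roughly a few thousand molecules per particle, which leaves room for antibody. Bipyridine binds through nitrogen less firmly than a thiol would, so antibody, BSA and the chloride in PBS could displace or reorient some of it, while each spin removes whatever has come off. However, standards and sample receive the same finished probes, so even a halving of brightness would scale both alike. The loss would matter only if it brought the 2 ng/mL signal close to the blank or continued appreciably between readings. Most exchange should occur during the three hours of protein exposure, and the standards would reveal an inadequate signal.

Bipyridine can also bridge particles through its two nitrogens, and centrifugation and salt can encourage clustering. This changes enhancement and may increase scatter. Borate favours a charged, dispersed colloid, and the protein coat is in place before the gold meets PBS. Any remaining clusters are shared across the batch, so they should not favour the sample over the standards.

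The beads and blocker could also contribute near 1612 cm⁻¹. Polystyrene, if present in the beads, has a band near 1602 cm⁻¹, proteins have weak aromatic bands nearby, and probes can stick without antigen. With equal bead amounts and identical buffer, these contributions form a common background that the blanks measure. None has an evident reason to be larger in the working solution.

The interpolated concentration should therefore agree with the true one within the precision of the assay and the uncertainty of the standards, with no systematic bias from probe preparation. A correctly prepared solution should read about 2 ng/mL, and a departure clearly beyond that uncertainty would point to the solution itself.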